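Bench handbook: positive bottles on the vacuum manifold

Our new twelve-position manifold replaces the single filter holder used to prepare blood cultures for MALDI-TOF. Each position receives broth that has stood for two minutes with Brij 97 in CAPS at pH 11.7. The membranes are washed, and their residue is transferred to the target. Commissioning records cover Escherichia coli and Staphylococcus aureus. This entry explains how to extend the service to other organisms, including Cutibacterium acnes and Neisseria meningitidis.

1. Approve each species separately, because wall type does not reliably predict buffer tolerance. Expect thick-walled C. acnes to fail, and N. meningitidis to fail often. The buffer reportedly lyses them before filtration, which a new manifold cannot remedy.

2. Run seeded bottles containing blood, including an E. coli control. Evidence is limited and laboratories disagree, so local confirmation is essential. Handle meningococci in a biosafety cabinet.

3. Identify colonies of each strain to exclude a library gap.

4. After repeated failure, expose equal portions of blood-free suspension to buffer or saline for two minutes, filter, and compare spectra. Divide cells retained after buffer by cells retained after saline. Count microscopically, since dead but intact cells remain identifiable.

5. If only the buffer portion fails, validate milder lysis or detergent-free centrifugation. Do not extend exposure or strengthen extraction, since neither restores lost cells.

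6. Always subculture untreated broth, anaerobically for C. acnes, so that species lost on the manifold can be identified from colonies.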